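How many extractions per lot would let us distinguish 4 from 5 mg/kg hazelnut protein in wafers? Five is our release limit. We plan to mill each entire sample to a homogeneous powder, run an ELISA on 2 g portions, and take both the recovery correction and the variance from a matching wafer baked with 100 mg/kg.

Patchy contamination would be the usual worry about portion-to-portion scatter, but homogenising everything deals with that.

Your calculation, however, exports numbers from one regime to another, where they will go on describing the first. Antifungal peptides show the danger: a dose conversion between buffer and medium that suits one can be far off for its relative.

Your exported number is the rich wafer's recovery. With egg in cookies, recovery can decline unexplained from about 80% to 35–40% at trace levels, while precision stays good. I only suspect this for hazelnut, but a wafer at 8 mg/kg could then report as 4, and extra extractions would just make you surer of it.

So postpone choosing a number. Bake references with hazelnut added to the batter, at 0, 2.5, 5, 10 and 25 mg/kg of finished wafer. Extract each several times, interpolate content unless recovery is flat, and calculate replication from the slope and scatter around 5 mg/kg.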